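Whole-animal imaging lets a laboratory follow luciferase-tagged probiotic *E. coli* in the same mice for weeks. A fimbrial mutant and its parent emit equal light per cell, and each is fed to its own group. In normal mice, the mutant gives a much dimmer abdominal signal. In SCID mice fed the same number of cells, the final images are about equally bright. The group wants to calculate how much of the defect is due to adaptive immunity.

Light reflects burden, so model the burden first. Let dose D yield B = min(aD, K), where a describes establishment and growth, and K is the host's capacity. Below capacity, the log gap between strains is log10(a_parent/a_mutant). Removing immunity may raise both values of a by the same factor, leaving their ratio intact. Yet once both products exceed K, the observed gap becomes log10(K/K) = 0. Equal brightness can therefore conceal an unchanged defect.

This ceiling model is unproven, but it suggests a direct check, which is to reduce D. Image both strains in SCID mice at the original dose and at least one tenfold lower dose. Choose one where they separate and the parent reliably shines well above background. Confirm with about ten new mice per group, including a complemented mutant, and report every dose.

Because the gap depends on D, compare hosts only at shared doses. Compute parent minus mutant mean log10 signal, and test the strain-by-host interaction at each. A mutant at background gives a lower bound. Attributing the defect to adaptive immunity requires equivalence near the parent's colonization threshold, plus dimming in normal mice that begins as adaptive responses develop.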